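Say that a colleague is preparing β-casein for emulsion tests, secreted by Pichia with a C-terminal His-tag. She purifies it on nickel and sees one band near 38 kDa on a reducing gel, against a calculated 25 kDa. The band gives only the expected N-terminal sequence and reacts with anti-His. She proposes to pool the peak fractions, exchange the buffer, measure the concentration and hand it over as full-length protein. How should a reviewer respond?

Most people would begin by pooling the fractions with the strongest band and treating them as the product, and in her case that is right.

That habit causes trouble when a disordered protein secreted by yeast is declared complete merely because it runs high and comes off nickel resin. O-linked mannose can hold a fragment above the calculated position of the whole protein, and pieces that have lost their tag can appear in the eluate. Her assignment, however, rests on the ends of the chain. The single expected sequence shows that the material in the band begins where it should. Her tag is at the C-terminus, so the antibody signal accounts for the other end. The gap between 25 and 38 kDa does not overturn either observation.

The review should approve the work and set out the ordinary steps.

1. Pool the peak fractions containing the band, keeping them cold.

2. Dialyze or desalt the pool into the buffer chosen for the emulsion tests. This removes the imidazole and excess salt from elution.

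3. Read the absorbance at 280 nm against that buffer. Divide by the path length and by the molar extinction coefficient calculated for the tagged sequence to obtain the molar concentration.

4. Multiply by the calculated polypeptide molar mass, about 25,000 g per mole, to obtain grams of polypeptide per liter. The apparent gel mass plays no part in this conversion.

5. Multiply that concentration by the final volume to get the amount recovered, then divide the pool into aliquots and freeze them.

6. Enter the calculated mass, the apparent mass, and the existing sequence and blot results in the batch record.

She should then release the batch to the emulsion team as full-length β-casein, just as she proposed.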